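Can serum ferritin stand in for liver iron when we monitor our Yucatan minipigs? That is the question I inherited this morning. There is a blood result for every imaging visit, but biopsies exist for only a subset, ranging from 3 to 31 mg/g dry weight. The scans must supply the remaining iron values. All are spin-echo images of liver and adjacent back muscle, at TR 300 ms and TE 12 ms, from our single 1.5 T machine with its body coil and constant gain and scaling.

A rushed analysis could blame ferritin for scatter that I had put into the iron values myself. That could happen if I automatically divided liver by muscle. Our scanner's scale should barely move, so the denominator would mostly supply variation of its own. We have both conditions that make this likely, a short TR and iron below about 34 mg/g. Had we used TR 1200 ms, I might have gained a little from the ratio. Here I will start from liver intensity alone.

1. I need to establish that the scale held, using acquisition records and phantom measurements. Any session with different gain, scaling or hardware cannot share a raw signal calibration.

2. On each central slice, I will select roughly 10 × 10 mm of uniform liver without vessels or artifacts and record its mean as S. An equal patch of paraspinal muscle will let me test my choice later.

3. The visits with tissue results give me ln(iron) = a + b × S. Only iron gets logged, and darker liver should mean more iron. I will treat animal as a random effect and allow residual spread to vary with S.

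4. Because the case for dropping muscle rests on little data, I will build the equivalent ratio model too. Each animal gets predicted from the others, and I will plot percentage disagreement with biopsy. Only smaller errors would persuade me to use muscle. Any fibrotic livers need a separate check.

5. I can then fill in the missing iron values with exp(a + b × S), flagging those outside the biopsy range.

6. Last, I will model log iron against log ferritin, again accounting for animal, and assess predictions in withheld pigs. I will repeat this using biopsies alone and report the imaging error alongside, so readers can judge how much disagreement belongs to ferritin.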